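A spectroscopist would naturally assume that a fungal wall is porous enough to soak up a small molecule. Apparently that isn't safe. Mycelium stirred with a signal-boosting radical can give no boost in magnetic resonance until it is ground in the solution, probably because the radical cannot approach the tightly packed polymers.

My other reading was on catheter pieces implanted under rodent skin. An antibiotic can fail against biofilm in intact tubes yet work on split ones, probably because host tissue blocks the bore. Either way, bathing an object doesn't guarantee exposing its interior, and the response comes out too low.

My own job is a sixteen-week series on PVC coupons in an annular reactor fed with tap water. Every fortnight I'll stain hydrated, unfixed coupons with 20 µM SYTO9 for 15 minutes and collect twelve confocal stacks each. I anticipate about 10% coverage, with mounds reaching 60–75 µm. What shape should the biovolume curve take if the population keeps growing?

I too am soaking something compact and trusting the soak. SYTO9 corresponds to the radical or antibiotic, and a mound's outer layers to the wall or plug. Small early colonies should be counted fairly well, but later ones may be increasingly undercounted. I could get a rise and then a plateau, and mistake that for steady state.

Low coverage won't save me, because the cells are concentrated in the mounds. In films this thin, they can stain as hollow shells, probably for lack of penetration, while a four- to tenfold gain in cells goes unrecorded.

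I can't grind or split a mound and still image its structure, so I'll divide each coupon. On one half, I'll inspect XZ and YZ sections at every sampling. The other gets three minutes of sonication, scraping and rinsing, then flow cytometry and intracellular ATP. If mounds look hollow and only biovolume flattens, I'll take the trend from counts and ATP.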